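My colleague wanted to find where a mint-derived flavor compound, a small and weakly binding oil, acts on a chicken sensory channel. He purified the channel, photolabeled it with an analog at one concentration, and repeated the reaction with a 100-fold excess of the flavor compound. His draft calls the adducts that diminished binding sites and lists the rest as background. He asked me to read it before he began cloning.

Genuine sites sometimes keep their label despite that much competitor, since an analog may bind more strongly or occupy the cavity alongside it. I recommended changing "background" to "unresolved," while keeping the diminished adducts as leading candidates. He should next vary the analog concentration and favor labeling that starts low and saturates. Persistent adducts meeting that test deserve cloning effort when a structure or functional result independently indicates a pocket, even two helical turns away. Support for this caution is limited to one protein, so he should confirm that his criteria recover any previously verified site.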